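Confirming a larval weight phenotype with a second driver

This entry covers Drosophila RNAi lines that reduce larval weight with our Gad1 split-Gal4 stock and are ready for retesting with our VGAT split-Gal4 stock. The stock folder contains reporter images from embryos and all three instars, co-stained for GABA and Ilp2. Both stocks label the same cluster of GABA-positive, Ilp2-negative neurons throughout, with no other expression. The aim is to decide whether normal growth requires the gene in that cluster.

Use the ordinary two-driver comparison. Agreement can mislead with the common VGAT-Gal4 and Gad1-Gal4 lines, whose larval populations differ and are only partly GABA-positive. That VGAT-Gal4 also reaches the growth-regulating insulin-producing cells, unlike Gad1-Gal4, so those cells must be tested and subtracted however normal insulin signalling appears. Here, the images show a single shared GABA-positive cluster without Ilp2, so subtraction would remove nothing.

1. Cross the RNAi line to both stocks, and include driver-only and RNAi-only controls to reveal effects of the insertions themselves.
2. Rear equal numbers of larvae per vial on one food batch at one temperature, because crowding and diet alter growth.
3. Weigh stage-matched larvae by sex, since females are heavier and may respond differently.
4. Compare each knockdown with both controls, using independent vials as replicates because vial mates share an environment.
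5. Repeat with a non-overlapping hairpin to guard against off-target effects.
6. If the results agree, report that normal growth requires the gene in this GABA-positive cluster.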